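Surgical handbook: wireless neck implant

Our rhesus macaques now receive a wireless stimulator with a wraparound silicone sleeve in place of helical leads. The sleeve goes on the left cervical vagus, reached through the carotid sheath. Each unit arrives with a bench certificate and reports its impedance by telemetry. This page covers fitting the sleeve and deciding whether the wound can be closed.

1. Trace the sympathetic trunk under magnification, because in rhesus it can adjoin or join the vagus.
2. Separate it, opening any shared epineurium while sparing fascicles. Otherwise the sleeve stimulates both nerves, which impedance cannot reveal.
3. Under propofol with spontaneous breathing, deliver 30-second trains at increasing currents, since slowing takes about 15 seconds.
4. Close once respiratory rate repeatedly drops over 20% with little cardiac change.
5. If the heart accelerates, inspect, refit, and retest, because the trunk may be enclosed. Evidence for this sign is thin.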